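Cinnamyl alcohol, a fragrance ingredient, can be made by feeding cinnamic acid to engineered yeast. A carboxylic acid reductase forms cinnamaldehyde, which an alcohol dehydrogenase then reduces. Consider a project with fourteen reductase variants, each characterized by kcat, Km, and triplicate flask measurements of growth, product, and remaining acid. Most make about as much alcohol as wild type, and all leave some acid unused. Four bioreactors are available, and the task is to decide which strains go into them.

The shortlist should span a wide range of reductase activities and deliberately include a slow variant that maintains its flask titer.

Unused acid seems to call for a faster enzyme. However, aldehyde that forms faster than it is removed can damage cells and enzymes. It can also be oxidized back to acid, wasting ATP and NADPH. Too much activity can thus leave acid behind, just as too little can. The lower flux in flasks may conceal this, so a variant with around a tenth of the usual efficiency can look ordinary there and still win in a reactor.

1. Discard only clear failures. Retain strains with normal growth and titers roughly comparable to wild type, given the scatter among replicates. Do not demand an improvement or count remaining acid against them.
2. Calculate v = kcat × S/(Km + S) at several plausible substrate concentrations S, and divide by the wild-type value. Because S inside the yeast is uncertain, compare kcat/Km as well.
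3. Assign the reactors to wild type, the best flask producer, the slowest retained variant, and a variant in the widest remaining activity gap. Preserve this spread even if flask titers are tied.
4. Sample alcohol, acid, and biomass throughout, along with cinnamaldehyde if possible. Better growth and conversion at lower activity point to overload, which can be tested independently by reducing reductase expression.
5. Repeat the winning run and try fed-batch before adding mutations. If production stalls during feeding, examine the dehydrogenase and its cofactor, without assuming that more of either will help.

The evidence for slow variants is limited, and aldehyde buildup is an inferred explanation, so the last two steps matter. If raising expression increases reactor titer without impairing growth, faster enzymes are the better choice.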